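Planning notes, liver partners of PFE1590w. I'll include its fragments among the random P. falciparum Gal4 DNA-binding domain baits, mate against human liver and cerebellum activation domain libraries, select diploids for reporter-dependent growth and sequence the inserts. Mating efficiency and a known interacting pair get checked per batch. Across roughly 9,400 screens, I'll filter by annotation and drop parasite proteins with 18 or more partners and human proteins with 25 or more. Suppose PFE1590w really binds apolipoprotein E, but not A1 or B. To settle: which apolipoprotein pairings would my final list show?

Let's start with whether we sample ApoE often enough. Apolipoprotein transcripts are abundant in liver, so we might put ApoE at roughly one clone in a thousand. If a tenth of those have the right frame and binding region, a million diploids give us about a hundred chances. Even tenfold poorer mating leaves about ten. Provided our bait fragments include the binding region, sampling is unlikely to limit us.

Next we ask whether A1 or B could appear without binding. A self-activating PFE1590w fragment would grow with almost any prey, and abundant liver clones would come along. But it would give us masses of colonies with unrelated inserts, and sequencing a few dozen should take it past 18 partners. Sparse picking could hide that count, although the heavy growth would still be conspicuous. We have no particular reason to expect this bait to self-activate.

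A sticky or self-activating prey faces an even stronger test. Across 9,400 screens, 25 partners corresponds to roughly 0.3% of screens, or somewhat more once we allow for repeated baits and the two libraries. An indiscriminate A1 or B fusion should exceed that easily. If it stays below the cutoff, its chance of turning up accidentally with our particular protein is roughly a percent or a few percent.

Could the same cutoff remove ApoE? It could if ApoE collects 24 other parasite partners, and its abundance and amphipathic helices make that worth checking in the unfiltered counts. But repeated recovery with PFE1590w counts as just one partner, and abundance alone does not switch on the reporter.

We should therefore expect the final list to show PFE1590w with ApoE, and no pairing with A1 or B. We would confirm the hit by retesting in fresh yeast, and would not treat the two absences alone as proof of non-binding.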